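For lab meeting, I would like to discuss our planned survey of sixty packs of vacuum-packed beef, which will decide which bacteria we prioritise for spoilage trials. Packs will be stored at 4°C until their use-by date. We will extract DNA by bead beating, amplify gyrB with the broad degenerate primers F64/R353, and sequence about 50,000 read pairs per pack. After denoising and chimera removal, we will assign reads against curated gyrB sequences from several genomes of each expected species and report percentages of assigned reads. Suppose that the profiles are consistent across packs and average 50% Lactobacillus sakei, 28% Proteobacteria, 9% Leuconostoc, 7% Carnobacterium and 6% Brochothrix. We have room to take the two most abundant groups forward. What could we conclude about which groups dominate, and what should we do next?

My first instinct is to take L. sakei and Proteobacteria, since both are plausible on chilled vacuum-packed beef. But I need to know whether shares of assigned reads track shares of cells.

Sampling noise is negligible at this depth. Bead beating reduces my concern about poor Gram-positive lysis, and gyrB is normally single-copy, which avoids the 16S copy-number problem. Consistency across sixty packs is less reassuring, because every pack would share the same amplification bias.

What differs between these organisms besides abundance? Their primer sites do, and degeneracy doesn't guarantee equal amplification. They also carry parE, a gyrB paralogue that broad primers may amplify unequally across groups. With a gyrB-only reference, those reads could be discarded or misassigned. Unexpected species could likewise vanish from the denominator, leaving a tidy profile either way.

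Would that change my choice? L. sakei leads Leuconostoc by 50/9, or about 5.6-fold, so it would take a large bias to push it out of the top two. Proteobacteria lead by 28/9, about threefold, which primer bias could plausibly produce. They are also a whole phylum being compared with single genera and a species, so their share might split among several minor organisms with different spoilage behaviour.

I would conclude that these two groups dominate the assigned reads. I am fairly confident that L. sakei is a leading member, but much less sure of second place, and abundance alone doesn't establish spoilage activity.

I would take L. sakei forward and hold the second slot for two checks. First, I would reclassify all reads, including unassigned ones, against a broad reference containing both gyrB and parE, resolving Proteobacteria to genus. Second, I would measure the leading contenders in a subset of packs by calibrated, taxon-specific qPCR on another gene, and let that decide the slot.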